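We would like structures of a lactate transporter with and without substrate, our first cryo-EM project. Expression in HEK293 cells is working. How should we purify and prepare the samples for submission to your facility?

Aim for one fresh, monodisperse preparation, split just before freezing into apo and lactate samples. Consider size first: many lactate transporters are only about 50 kDa and mostly buried in the micelle, so you may need a Fab, nanobody or rigid fusion for alignment. If yours is MCT1 or MCT4, coexpress its partner basigin.

1. Compare DDM/CHS, LMNG/CHS and GDN at small scale, ideally by fluorescence size exclusion, and confirm that your construct transports lactate.

2. Start with 2 to 4 litres of culture. Solubilise for 1 to 2 hours at 4 °C, typically in 1% DDM or LMNG with 0.1% CHS and protease inhibitors, then ultracentrifuge.

3. Affinity purify, add any binder, and run size exclusion in 20 mM HEPES pH 7.5, 150 mM NaCl and 0.01% GDN. Leave out glycerol, which reduces contrast.

4. Concentrate the central peak fractions to about 5 to 10 mg/ml, aiming for at least 30 µl per condition. A 100 kDa cutoff limits detergent buildup, but check the flow-through for losses.

5. Check purity by SDS-PAGE, and rerun an aliquot after a night at 4 °C to confirm stability.

6. Add 20 to 50 mM sodium L-lactate to one half about 30 minutes before freezing, since affinity is usually millimolar. Use a pH-matched stock, and give the apo half equivalent NaCl.

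Book the freezing session before purifying, and confirm volumes and delivery arrangements with us then. Bring the protein on ice, ideally within a day, with spare buffer, lactate stock, the chromatogram, gel image and construct details. Expect the first session to be mainly screening.

If the protein is unstable in detergent, try nanodiscs at around 1 to 3 mg/ml. A third sample with a tight inhibitor, if one exists, is also worthwhile: it often gives the easiest first structure, whereas lactate is hard to identify even at 3 Å.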